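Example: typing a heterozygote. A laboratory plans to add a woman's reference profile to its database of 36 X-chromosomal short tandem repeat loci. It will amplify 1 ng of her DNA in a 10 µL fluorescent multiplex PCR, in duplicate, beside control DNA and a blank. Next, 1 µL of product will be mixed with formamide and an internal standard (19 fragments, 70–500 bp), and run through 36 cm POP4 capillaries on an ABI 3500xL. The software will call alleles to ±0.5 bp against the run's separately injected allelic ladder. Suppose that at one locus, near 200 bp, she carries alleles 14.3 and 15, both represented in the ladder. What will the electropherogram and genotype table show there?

Assuming the usual four-base repeat, allele 14.3 is fourteen repeats plus three bases, so it is just one nucleotide shorter than allele 15. You need the system both to separate those fragments and to put each in the right bin. Separation should be fine, because a 36 cm POP4 capillary in good condition resolves single-base differences around 200 bp, although the peaks may overlap at their bases.

Since the ladder is injected separately, you might worry that a migration difference could move an allele into its neighbour's bin. That would take a sizing error above 0.5 bp. The internal standard runs with each sample and with the ladder, correcting most variation between capillaries and injections, and the remaining scatter is typically around 0.1–0.15 bp or less. Her alleles also carry the same dye and essentially the same sequence as their ladder counterparts, so mobility quirks largely cancel. A shift large enough to matter is unlikely and would generally disturb other loci too.

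Incomplete addition of the terminal A is the other relevant concern, since the unadenylated product of allele 15 would fall on 14.3. With 1 ng of template and the normal final extension, that product should be minor. It might slightly alter the peak balance, but it would not erase either allele, and substantial failure would show as split peaks elsewhere and in the control.

You should see two closely spaced, distinguishable peaks of broadly similar height, about 1 bp apart near 200 bp, probably with small stutter peaks four bases earlier at 13.3 and 14. The genotype table should read 14.3, 15 in both duplicates, and she can be entered as that heterozygote.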